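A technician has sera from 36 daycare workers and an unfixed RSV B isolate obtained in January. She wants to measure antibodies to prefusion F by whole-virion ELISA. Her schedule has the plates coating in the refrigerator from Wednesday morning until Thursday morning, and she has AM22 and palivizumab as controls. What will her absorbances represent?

After background subtraction, AM22 signal P tracks prefusion F, while palivizumab signal T tracks both conformations. Losing the prefusion shape therefore lowers P alone. If both began at 1 and P halved, P/(P + T) would fall from one half to one third, and prefusion-specific serum antibodies would have fewer targets.

A day's refrigeration can cause such loss in sensitive isolates, which fare better at 20 °C. She should therefore coat on Thursday for one to two hours at 20 °C. Since bound virions may behave differently, she should verify that this index stays near baseline.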